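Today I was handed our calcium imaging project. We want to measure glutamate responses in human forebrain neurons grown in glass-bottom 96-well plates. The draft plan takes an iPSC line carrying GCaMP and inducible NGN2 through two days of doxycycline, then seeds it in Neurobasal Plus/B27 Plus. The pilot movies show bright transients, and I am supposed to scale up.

Posterior neurons would flash too, so these movies cannot tell me what we have made. Seeding straight into Plus favors posterior fates, whether the cells sit on glass or electrodes. I will add six days of BMP, MEK and WNT inhibition ahead of doxycycline to set forebrain identity. Even that will not protect against early Plus, so the cells must spend their first week after seeding in ordinary Neurobasal with retinoid-free B27 before I switch. Before scaling up, I will check two-week wells for abundant FOXG1 and TBR1 and low HOXA1.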